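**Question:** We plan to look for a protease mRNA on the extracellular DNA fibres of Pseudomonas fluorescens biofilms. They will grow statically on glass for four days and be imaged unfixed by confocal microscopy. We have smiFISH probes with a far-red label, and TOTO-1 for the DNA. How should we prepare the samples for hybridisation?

**Best answer:** You want to detect a molecule while it is attached to something else. A probe needs an exposed site, and a partner covering that site can make a plentiful target seem rare. One antibody against the protein METTL3, for instance, largely misses it in the cytoplasm, yet finds that same pool once it is unfolded for a blot, possibly because partners or folding were in the way.

Your partner is the fibre, so you could wrongly conclude that it carries no transcript. In P. aeruginosa, extracellular DNA shields its bound mRNA, and intact matrix gives little or no FISH signal. For your species that is only a suspicion, which a partial digestion will test.

Before hybridising, treat parallel biofilms with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, then rinse. Digest your scrambled-probe controls equally. If the RNA is shielded, specific signal should rise with treatment. Keep the lowest dose that gives clear labelling on continuous fibres.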